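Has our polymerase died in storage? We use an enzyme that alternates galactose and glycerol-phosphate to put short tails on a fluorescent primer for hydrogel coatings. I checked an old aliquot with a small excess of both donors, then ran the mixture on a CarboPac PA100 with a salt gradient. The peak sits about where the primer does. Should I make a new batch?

Calling it dead could cost you a working batch. Galactose moves a short primer earlier on anion exchange and glycerol-phosphate moves it later, so even five complete repeats can leave the peak almost unmoved. Run the mixture on a 25% polyacrylamide gel beside untreated primer and no-primer and single-donor controls. Include a known short product to check resolution. Image fluorescence, then stain with Alcian blue and silver. A primer-dependent ladder or smear distinct from the controls shows extension. Save the column for single transfers or longer polymers.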